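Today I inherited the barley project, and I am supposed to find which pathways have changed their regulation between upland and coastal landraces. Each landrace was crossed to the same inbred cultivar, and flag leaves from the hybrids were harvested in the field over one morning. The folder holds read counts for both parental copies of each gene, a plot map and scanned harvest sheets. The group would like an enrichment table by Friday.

My first job is plotting origin against harvest order. Alleles can follow the morning differently, so their ratio may drift at more genes than origin affects. I could end up presenting a light response as evolution.

If origins were intermingled, I will fit precision-weighted log2(landrace/cultivar) = origin + block + team + cubic order within team, count the genes responding to order, and run enrichment on the adjusted origin results. If one origin was finished first, even flat trends within groups won't clear it. Friday's report must then say "confounded" and request an interleaved harvest.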